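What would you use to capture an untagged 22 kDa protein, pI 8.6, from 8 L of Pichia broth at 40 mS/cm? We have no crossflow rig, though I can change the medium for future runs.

I would use a multimodal cation exchanger such as Capto MMC, which can often bind at 40 mS/cm, where an ordinary SP resin is unlikely to hold your protein.

Spend an afternoon on a small test first. Mix 50 µL portions of resin with 1 to 2 mL of supernatant at pH 4.5, 5.0 and 6.0, both neat and diluted twofold, then run the unbound and eluted fractions on a gel. Recovery is the usual difficulty, because elution generally needs both higher pH and salt. Try 50 mM Tris at pH 8.5 to 9 with 0.5 to 1 M NaCl, and 0.5 M arginine if the protein sticks.

For the batch, centrifuge at about 5,000 to 10,000 g for 20 to 30 minutes, adjust to the best pH, then filter through glass fiber and a 0.45 µm membrane. Budget 10 to 20 mg of protein per mL of resin until you know the capacity. A 100 mL bed in a 5 cm column at 25 mL/min will load everything in a little over five hours. Wash thoroughly with buffer at loading pH before eluting, since broth magnesium and calcium phosphates precipitate near neutrality. Keep the feed cold and save the flowthrough.

If recovery is poor, or you only have SP Sepharose, dilute with water to below about 8 mS/cm and bind at pH 5. That means roughly 50 L, which is manageable by gently stirring in 200 mL of resin with an overhead paddle for two hours, letting it settle, and packing it for elution with a gradient to 1 M NaCl. Ammonium sulfate precipitation is another option, but takes around 4 kg of salt and recovers dilute protein poorly.

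For future runs, try quarter to half strength basal salts with normal trace elements, checking that biomass and titer hold up. Near quarter strength, include about 5 g/L ammonium chloride from the start, even with ammonia controlling pH. Otherwise sudden proteolysis can destroy the product, possibly because diluted medium holds so little nitrogen in reserve. The supplement adds roughly 12 mS/cm initially, but cut back only if a trial with less shows intact product on a reducing gel. Depending on harvest conductivity, a twofold to fourfold dilution should then be enough for ordinary SP, which suits your pI well because most Pichia host proteins are more acidic.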